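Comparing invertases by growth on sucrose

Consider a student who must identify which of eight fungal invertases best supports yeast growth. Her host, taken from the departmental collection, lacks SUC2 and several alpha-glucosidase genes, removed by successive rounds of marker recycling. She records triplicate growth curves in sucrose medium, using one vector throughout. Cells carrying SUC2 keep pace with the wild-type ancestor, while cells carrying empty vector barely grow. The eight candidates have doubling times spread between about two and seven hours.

A growth comparison is informative as long as the introduced enzyme sets the pace. Strains that have been through repeated marker recycling sometimes fail this condition, because unintended damage holds all adequate enzymes to one slow rate. The signs are a native-gene control far behind wild type and unrelated candidates bunched around it. Such a strain should be reconstructed before any ranking is trusted.

In this example, SUC2 restores the ancestral rate. Whatever its history, the host can grow normally on sucrose, and the spread among candidates shows that it distinguishes them. Reconstruction would gain nothing.

The student should therefore proceed in the standard way. She plots the natural logarithm of blank-corrected optical density against time and fits the straight portion for each culture. She then divides each slope by the mean SUC2 slope and orders the candidates by their average ratios, reporting the variation among replicates. If the leaders cannot be separated, a direct invertase assay will show whether they have similar activity or simply both release enough sugar for the cells' needs.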